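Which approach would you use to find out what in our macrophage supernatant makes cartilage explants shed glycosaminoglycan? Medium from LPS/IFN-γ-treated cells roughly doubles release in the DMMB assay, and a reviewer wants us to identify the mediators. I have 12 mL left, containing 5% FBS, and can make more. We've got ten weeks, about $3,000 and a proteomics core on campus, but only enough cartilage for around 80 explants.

I'd use a small cytokine screen followed by neutralisation, with IL-1 and TNF as the leading candidates. Blocking gives the reviewer causal evidence, whereas proteomics in 5% FBS would mostly find serum proteins.

1. In weeks 1 and 2, make and aliquot one pool large enough for everything. Keep your original collection timing, since TNF and IL-1β are released early and an added wash can discard them. Assay the pool and your original medium for IL-1α, IL-1β, TNF, IL-6 and oncostatin M, allowing about $1,000.
2. In weeks 3 to 5, run eight groups of six explants: plain medium, cell-free medium with matched LPS/IFN-γ, and conditioned medium alone, with control IgG, with IL-1Ra, with anti-TNF, with both blockers, or with TAK-242. The stimulus control and TAK-242 test for LPS carryover, which can itself release glycosaminoglycan. Start with 1 µg/mL IL-1Ra, 10 µg/mL antibody and 1 µM TAK-242, allowing about $1,200.
3. In weeks 6 to 8, use the remaining 32 explants to confirm the result with an independent batch and test whether recombinant cytokines at the measured concentrations reproduce it. If your medium still contains LPS/IFN-γ, test the cytokines with and without them. A shortfall even with them added suggests missing mediators or incorrect active doses.

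Preincubate antibodies with the medium, and IL-1Ra or TAK-242 with the explants, for an hour. With only a twofold window, balance groups by donor and site, and express release as a percentage of total glycosaminoglycan after papain digestion.

If blocking fails, use those last explants to compare live and freeze-killed cartilage. Release from dead tissue points to macrophage proteases, making proteomics on a serum-free batch worthwhile.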